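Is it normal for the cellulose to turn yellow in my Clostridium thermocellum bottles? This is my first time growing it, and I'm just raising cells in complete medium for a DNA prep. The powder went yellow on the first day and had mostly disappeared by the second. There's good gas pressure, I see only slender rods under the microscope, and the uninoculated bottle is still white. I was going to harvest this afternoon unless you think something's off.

Yes, that's normal. C. thermocellum makes a pigment called yellow affinity substance that binds to cellulose, and everything else you describe fits a healthy culture.

Harvest this afternoon, since cells start to lyse once the cellulose is gone. Let the bottles cool and vent them with a needle before opening. Pellet at about 5,000 g for 10 minutes, then extract with a Gram-positive protocol that includes lysozyme, or freeze the pellets. A little leftover cellulose won't hurt.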